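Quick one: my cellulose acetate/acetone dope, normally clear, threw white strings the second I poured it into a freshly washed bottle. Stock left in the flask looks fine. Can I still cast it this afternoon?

Yes, cast from the stock in the flask, provided it is still clear. The freshly washed bottle almost certainly held some water, which precipitated the cellulose acetate wherever the stream touched it. Don't pour that portion back.

1. Cap the flask now, since acetone evaporates quickly, and check it against a dark background for haze or threads.

2. Cast straight from the flask if you can. If you need another bottle, rinse it twice with acetone and let it dry completely, including the cap and liner. An oven-dried bottle should cool first.

3. Let any transferred dope stand sealed for 30 to 60 minutes, or until the bubbles have gone. Make sure the plate and knife are dry too, then use your usual evaporation time.

The strings may well redissolve with an hour or two of sealed stirring, because cellulose acetate in acetone tolerates some water. That portion would still contain an unknown amount, which can change the membrane structure, so keep it for practice casts. If the strings persist, or the bottle could have held detergent, send it to solvent waste.

If you're short of stock, cast fewer or smaller sheets today and mix more for tomorrow. A teaspoon of stock in a thoroughly dry vial is a quick check if you want one: it should stay perfectly clear.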